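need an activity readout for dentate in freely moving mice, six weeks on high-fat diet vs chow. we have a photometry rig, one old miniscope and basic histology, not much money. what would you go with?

I'd go with c-Fos staining after a standard exploration session. It's cheap, the mice move freely with no implant, and it measures the fraction of granule cells recruited, which suits such a sparsely active region. It also compares well between animals, which is hard with photometry.

1. Use four groups, with each diet sampled from the home cage and after exploration. Aim for about eight mice per group, spread over several cages, since diet is assigned by cage. If that's too many, keep the exploration groups.
2. Handle the mice for several days, then give them 10 to 15 minutes in a novel arena. Track distance travelled, because heavier mice may explore less.
3. Perfuse 90 minutes later, alternating diets and keeping time of day and feeding state consistent.
4. Cut 40 micron sections and stain every sixth, with all groups in each batch. Try the antibody on a spare brain first.
5. Count blind, reporting cells per granule layer area and keeping dorsal and ventral dentate separate. Expect only a few percent of cells to be positive. The mouse is your sample, with cage accounted for in the analysis.

Keep the spare sections in cryoprotectant. Staining them for FosB/ΔFosB gives you an index of longer-term activity, and doublecortin shows whether neurogenesis has changed, each for the price of an antibody. Record weekly weights and a final glucose too, to show that the diet worked.

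Photometry is the better choice if you need timing, such as responses to food or novelty, or repeated measurements in each mouse. Inject and implant three to four weeks before a baseline recording, then start the diets and compare event-locked responses, since raw fluorescence drifts with expression. I'd use the miniscope only if the question requires following single cells, because dentate lens surgery has a low yield while you're learning and damages the overlying hippocampus. For either, use GCaMP6f at the lowest workable dose and watch for huge, prolonged events, since strong GCaMP6s or jGCaMP8s expression in granule cells can cause seizures within your diet period.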